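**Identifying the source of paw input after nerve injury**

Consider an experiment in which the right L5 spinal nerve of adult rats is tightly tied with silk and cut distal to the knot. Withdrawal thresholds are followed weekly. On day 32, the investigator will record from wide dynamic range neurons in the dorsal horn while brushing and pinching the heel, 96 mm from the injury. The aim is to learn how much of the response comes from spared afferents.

Cut L5 again just before the decisive recording, and verify that it is disconnected. The original operation is no guarantee, because axons can emerge proximal to the silk, pass around it and rejoin the sciatic nerve. Conduction can return by two weeks and paw innervation by three to four. Ignoring this route overstates the spared contribution.

Begin with the timing. The earliest arrival in days is roughly the distance divided by 4 mm/day, an upper growth rate. Here that gives 24 days, and tracers can reveal connection by three weeks. Testing in the first week should be unaffected, but day 32 is late enough for reinnervation.

Because regrowth may vary with surgical technique, assess it in companion animals. Inject DiI into the paw just after transection and look for labeled L5 ganglion neurons on day 32. To test function, record from centrally cut L5 dorsal root filaments, 30–50 µm thick, while stimulating the sciatic nerve and probing the skin. Cover most of the root, and be wary of classifying fibers by velocity while their myelination is changing.

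In the main experiment, view the ventral side of the knot through a dissecting microscope. The new nerve is easy to overlook because it is translucent before it turns white. Record the heel responses, free the stump, sever it and all regrowth at the original injury site, and record again. Finish with the destructive filament test to confirm that sciatic stimulation no longer activates L5. The responses that survived can then be assigned to spared afferents. Present both recordings, since re-cutting also eliminates most spontaneous L5 firing and may change dorsal horn excitability.

For the weekly behavior, use one site within L4 territory, remembering that dermatomes overlap. From about three weeks, state that both spared and regenerated afferents may contribute. Thresholds cannot distinguish them, and reconnection does not establish that regenerated fibers drive withdrawal or sense temperature.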